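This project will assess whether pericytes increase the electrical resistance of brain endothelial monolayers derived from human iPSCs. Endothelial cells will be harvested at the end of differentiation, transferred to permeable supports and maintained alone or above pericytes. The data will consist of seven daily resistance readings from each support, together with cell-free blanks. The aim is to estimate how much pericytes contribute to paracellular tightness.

**Primary comparison.** Co-cultures will be compared with monocultures after both have received 10 µM Y-27632 for the first 24 hours of plating. Omitting this ROCK inhibitor can roughly halve control TEER, even with fresh cells. Because pericytes reverse that loss, an untreated comparison could report recovery as induction. Confluence, junction staining and readings above 1,500 Ω·cm² will not be accepted as proof of a sound control.

**Groups.** Since support for this effect comes from a narrow donor base, inhibitor and pericytes will be fully crossed. Co-culture will begin after drug removal, with pericytes off the seeding surface and endothelial medium throughout.

**Calculation.** TEER will equal (sample resistance − blank resistance) × area. Duplicate filters will be averaged within each of at least three differentiations. We will present absolute peaks and curves normalized to each differentiation's treated monoculture peak.

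**Interpretation.** A gain over a high, sustained, treated control will support enhancement. A gain confined to untreated cells and ending near that control will be classified as rescue. A null result will not exclude a small benefit.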